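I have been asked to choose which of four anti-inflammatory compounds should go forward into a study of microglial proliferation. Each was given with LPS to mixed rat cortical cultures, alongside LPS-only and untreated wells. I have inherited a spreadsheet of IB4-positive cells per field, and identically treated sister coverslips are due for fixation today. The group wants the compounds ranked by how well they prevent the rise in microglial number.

My ranking depends on whether that spreadsheet really contains totals. Over astrocytes, IB4 can show round, activated microglia clearly and leave ramified ones almost invisible. Activation can lift round-cell counts roughly two- to fourfold, which need not reflect division. A compound that simply keeps cells ramified could therefore win by hiding them from the count. I cannot rescue this with a lower threshold, because I would pick up background too.

So I need Iba1 totals from the sister coverslips before I rank anything. I will stain them as one batch, using 4% paraformaldehyde for 25 minutes, 0.1% Triton X-100, and two hours of blocking in 2% donkey serum. Rabbit anti-Iba1 goes on overnight at 4°C. I will try 1:800 on untreated spares first and adjust until the slender processes show. Then come an hour in Cy3 secondary, a nuclear stain, and FITC-IB4 with calcium in the buffer.

I want at least ten random fields per culture, taken at identical settings and picked without seeing the lectin. Each nucleus in an Iba1-positive body is one microglial cell.

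First I will ask whether LPS raises total density at all. If it does, I can calculate each compound's inhibition as (LPS-only density − compound density) / (LPS-only density − untreated density). If it does not, there is no rise to prevent, and I must tell the group.

I will keep a separate column for the fraction of Iba1 cells that are round and brighter in IB4 than the surrounding astrocytes. I will calibrate the size and intensity cutoffs on coded manual counts and leave them unchanged. Any statement about activation will also need something like IL-6.

The spreadsheet might yet be sound, since the missed cells have only been described qualitatively. I will score untreated fields by lectin before viewing Iba1, then calculate recovery for round and ramified cells separately.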